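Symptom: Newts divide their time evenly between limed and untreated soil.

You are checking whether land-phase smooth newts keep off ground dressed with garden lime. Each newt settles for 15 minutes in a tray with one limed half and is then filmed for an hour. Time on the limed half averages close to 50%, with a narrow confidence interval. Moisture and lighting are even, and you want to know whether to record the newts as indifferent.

Record this as inconclusive. Amphibians may sit still or explore before choosing a resting place, so an even first hour can precede strong avoidance. Your confidence interval covers that hour and sets no limit on later behavior. Extra newts or frames cannot fix this.

Repeat for about 24 hours, using infrared after dark. One position every 15 minutes is enough, because duration matters far more than frequency. Compare the newts' individual percentages on lime with 50%. This guidance comes from one toad species, so plot cumulative occupancy and continue if it still drifts.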